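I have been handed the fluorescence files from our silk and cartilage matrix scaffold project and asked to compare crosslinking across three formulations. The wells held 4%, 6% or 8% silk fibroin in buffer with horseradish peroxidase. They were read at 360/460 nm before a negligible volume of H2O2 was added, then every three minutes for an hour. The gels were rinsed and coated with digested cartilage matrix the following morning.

Extracellular matrix can lose background fluorescence for about ten minutes when it meets peroxidase and peroxide together. Had it been in these reactions, I would need matrix-only wells with both reagents, zeroed at their lowest point. But the coating went on the day after the readings, so there was no matrix background to lose.

Ordinary baseline subtraction will do. Dilution was negligible, so I will take each well's pre-peroxide reading as F(0), calculate F(t) − F(0), average the replicates, and compare the rises and plateaus of the three formulations.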